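An effect shrinks, or even changes sign, when its reference leans the same way. That connects two things I've been reading.

Tension sensors signal pulling through a longer fluorescence lifetime. Cutting off one anchor ought to provide a slack reference, but in tissue the cut version can read longer than the whole sensor, possibly through unintended attachments. Subtracting it gives a nonsensical negative tension.

In Chlamydia-infected cells, methyl marks build up on histones. Changing the medium to deliver a compound partly suppresses them, possibly by topping up enzyme cofactors, so even the solvent control has lost some signal.

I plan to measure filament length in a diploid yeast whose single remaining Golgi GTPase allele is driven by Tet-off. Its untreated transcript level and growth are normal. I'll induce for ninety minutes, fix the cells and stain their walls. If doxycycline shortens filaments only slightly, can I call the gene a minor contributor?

My untreated strain is a cut-down construct too, and like the refed wells it may have little signal left to lose. If its filaments are already stunted, I'd be calling a major contributor minor.

Transcript and growth can't reassure me, because a promoter-replacement strain can pass both checks and still lack part of the gene's function. I need filament lengths from wild type and from my strain with a native-promoter copy added back, run alongside it with and without doxycycline. I'll compare untreated with wild type first. If there is a deficit that the add-back rescues, the figure to report as the total effect is repressed length over wild-type length.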